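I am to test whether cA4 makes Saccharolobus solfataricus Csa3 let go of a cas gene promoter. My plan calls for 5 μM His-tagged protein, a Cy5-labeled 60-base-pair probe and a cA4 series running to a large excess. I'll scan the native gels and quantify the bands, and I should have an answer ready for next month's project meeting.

A quick reading would call the brighter free band promoter release, even with the faint shifted band still there. At this concentration Csa3 precipitates with promoter and unrelated DNA alike, keeping probe out of the gel. cA4 binds the protein and prevents visible precipitation, which probably supplies the extra probe. I'll plan for precipitation from the start.

My gels will carry the promoter and an unrelated 60-base-pair DNA at equal input, each with and without cA4, plus DNA-only lanes. I'll scan the wells along with the rest. Then I'll divide free, complex, well and smear signals by the DNA-only total and calculate the missing fraction as one minus their sum. Percentages within each lane would erase the very loss I need to follow. A mutant unable to bind cA4 wouldn't settle the question, because both explanations require binding.

To see the solubility change directly, I'll incubate 50 μM protein with 10 μM DNA, with and without 500 μM cA4, for 30 minutes at 20 °C without detergent. Clearing there supports the same explanation for my dilute reactions, though it falls short of proof.

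The answer on release has to come from cleared solution. I'll spin samples for 5 minutes at 6000 rpm and compare protein and DNA levels before and after, so that I don't fit concentrations that are no longer there. If losses are large, I'll first try less protein or different salt or detergent, then check again. By microscale thermophoresis, I'll titrate both DNAs with no ligand, excess cA4 and a nonbinding analogue.

I'll divide Kd with cA4 by Kd without it. I expect little change for the promoter, although roughly twofold weakening is possible, so I need good replicates. If the increase exceeds replicate error and the analogue's effect, I'll present weakening of that size. Otherwise, I'll tell the meeting that cA4 prevents precipitation without detectable promoter release.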